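A molecular modeller would naturally assume that probes of like charge stay apart. Yet concentrated aromatic probes, added to a simulation to open protein pockets, can pile into stacks, leaving few free to work. Whenever a substance associates with itself, its nominal concentration can promise more than it delivers.

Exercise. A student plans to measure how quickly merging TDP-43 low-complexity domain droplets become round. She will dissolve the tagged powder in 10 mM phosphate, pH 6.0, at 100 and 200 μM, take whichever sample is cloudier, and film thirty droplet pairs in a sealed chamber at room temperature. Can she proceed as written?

Solution. Both options are heavy loadings of a sticky molecule, where additional material may hinder the behaviour of interest. The protein is her probe, and merging is her pocket opening, an event she may never sample. She will probably choose 100 μM, see droplets adhere without merging, and wrongly report aggregates. Unlike probe stacking, this stalling has no proven cause, and she cannot switch off the attraction without losing her droplets.

She should lower the concentration. With this domain, more protein can mean smaller droplets that do not fuse. Expect 200 μM to look about as clear as 20 μM, and to cloud on twofold dilution, so faint turbidity does not show nearness to saturation. She should prepare 20, 40 and 80 μM at matched final pH, image them at equal ages, and select by the fraction of contacts that merge. With only one attempt, she should use 40 μM.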